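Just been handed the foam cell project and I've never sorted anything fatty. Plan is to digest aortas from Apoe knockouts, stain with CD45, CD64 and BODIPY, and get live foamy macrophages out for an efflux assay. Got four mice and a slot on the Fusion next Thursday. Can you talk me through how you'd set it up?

I'd pool all four aortas and sort gently, expecting only thousands of foam cells. Ideally, the mice will have had at least 12 weeks of Western diet.

1. Perfuse with cold PBS, strip off the surrounding fat and mince, including the root and arch.
2. Digest for 45 to 60 minutes at 37°C in collagenase I (450 U/ml), collagenase XI (125 U/ml), hyaluronidase and DNase I (60 U/ml each).
3. Filter at 100 µm and spin at 400 g for five minutes. Check the top layer before discarding it, because foam cells can float.
4. Fc block, then stain for 30 minutes on ice with the antibodies and about 1 µM BODIPY 493/503. Avoid PE because of spillover, and add DAPI last.
5. Gate live CD45+ CD64+ cells, then take the BODIPY-high, SSC-high population. Keep scatter gates generous and include a no-BODIPY control for autofluorescence.
6. Use the 100 µm nozzle at 20 psi, or 130 µm if it clogs. Collect into medium with 20% serum, keeping BODIPY-low macrophages for comparison.
7. Rest them overnight in 384-well plates.

Measure efflux with tritiated cholesterol, as leftover stain would confound BODIPY-cholesterol. For a fluorescent readout, sort on side scatter and autofluorescence instead. Before Thursday, rehearse with acetylated LDL-loaded peritoneal macrophages, which are also your fallback if yields are too low.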